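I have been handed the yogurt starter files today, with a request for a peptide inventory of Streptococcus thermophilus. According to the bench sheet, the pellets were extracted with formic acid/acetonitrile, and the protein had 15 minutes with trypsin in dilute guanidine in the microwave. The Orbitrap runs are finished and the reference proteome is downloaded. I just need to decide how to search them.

I should allow five missed cleavages from the outset, with room for 6,000 Da peptides and matching lengths and charges. Such quick digestion can leave mostly long, partly cut products, which a limit of two would silently exclude. I might gain two- to threefold, though that is unproven for Gram-positives. To check, I will plot M = z × (m/z − 1.0073) for every fragmented precursor, looking for many beyond 3,000 Da. Then I will sweep from two to five at 1% FDR, further if needed, and keep the lowest limit near the plateau.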